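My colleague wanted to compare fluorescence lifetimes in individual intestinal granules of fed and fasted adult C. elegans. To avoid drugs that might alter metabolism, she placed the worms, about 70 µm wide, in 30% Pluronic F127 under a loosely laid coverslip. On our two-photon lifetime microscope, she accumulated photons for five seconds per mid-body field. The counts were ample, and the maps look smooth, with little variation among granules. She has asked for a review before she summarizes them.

Reporting that the granules are alike could mistake motion blur for biology. Adults crawl and roll in this gel, covering roughly 120 µm during one such acquisition. Each pixel then pools photons from different granules and cytoplasm, and registration cannot unmix an accumulated image.

She needs to repeat the measurement with the worms pressed firmly enough to create substantial friction against the glass. A cautious squeeze with 40 µm spacers leaves some 25 µm of movement. With 30 µm spacers, it falls to 1–2 µm. The gel remains necessary, since that gap in buffer allows around 10 µm.

1. Calculate compression as 1 − (bead diameter / worm diameter), aiming for 0.5–0.6. Here, 30 µm beads give 0.57. Avoid 15 µm beads, which burst adults.
2. Dissolve F127 at 30% w/v in cold water, add uniform 30 µm polystyrene beads, and store at 4°C.
3. Pick about ten worms into 10 µL of buffer on a slide.
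4. Put cold suspension around the drop and on a coverslip. It gels near 12°C, so finish within two minutes.
5. Lower the coverslip gel side down and press evenly, displacing the buffer, until it sits on one layer of beads.
6. Let it set and image near 25°C, keeping to ten minutes, which adults tolerate well.
7. Lift the coverslip, dissolve the gel in buffer, pipette the worms onto a plate, and compare their recovery with unmounted controls.

This mount has not worked equally well in every lab. She should first track a landmark in several animals using fast frames five seconds apart. Shifts of tens of microns suggest too wide a gap. Even in a good mount, granules can wander a few microns, so she should collect short frames and register them before pooling photons. The nose stays mobile and cannot be mapped this way.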